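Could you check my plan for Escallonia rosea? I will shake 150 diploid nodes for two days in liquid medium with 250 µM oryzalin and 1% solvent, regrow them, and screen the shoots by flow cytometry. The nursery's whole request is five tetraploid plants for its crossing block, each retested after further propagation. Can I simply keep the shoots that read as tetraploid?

Yes, go ahead. A few polyploid E. rosea shoots turn up even after shaking in medium with solvent and no drug, so anyone measuring what oryzalin contributes needs a matched drug-free group. Your nursery, however, only wants plants, and a stable tetraploid serves as a parent whatever doubled it.

Treat all 150 nodes and screen the survivors. Set mixoploids aside, and keep more than five tetraploid candidates if you can. Propagate them, repeat the cytometry on new growth as planned, and deliver five that remain tetraploid.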